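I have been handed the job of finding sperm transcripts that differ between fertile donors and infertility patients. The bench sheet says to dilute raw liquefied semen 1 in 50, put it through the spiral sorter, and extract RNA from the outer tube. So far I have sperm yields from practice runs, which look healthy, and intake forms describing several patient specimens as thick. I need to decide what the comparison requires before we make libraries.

My reads will come from whatever cells reach that tube, and a leukocyte holds far more RNA than a sperm. Thick specimens worry me because, even this dilute, they can send most leukocyte-sized particles outward while leaving sperm focusing intact. Those healthy yields therefore say nothing about purity, and I could mistake contamination for an inflammatory signature of infertility.

I will measure thread lengths and treat anything beyond 2 cm as suspect. Then I will cycle the outer fraction through about four times at the washed-cell setting, dumping the inner fraction. Stopping at two would be risky, since those rounds mainly make the fluid sortable, supposedly by disrupting residual gel. The cleanup comes later. Four halvings must also leave more than our dead volume.

On spare aliquots, I want 10-µm bead counts, sperm counts and images for every round. Multiplying each round's bead retention gives overall carryover. If beads never regain the inner wall, I will prewash. The basis for all this is slim, so I will stain for leukocytes before lysis and check leukocyte transcripts before comparing groups.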